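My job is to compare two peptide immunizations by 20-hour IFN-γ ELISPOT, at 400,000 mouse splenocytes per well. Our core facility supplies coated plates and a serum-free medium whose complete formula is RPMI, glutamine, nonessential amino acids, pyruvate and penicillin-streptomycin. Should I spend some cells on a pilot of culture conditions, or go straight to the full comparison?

I'll be measuring a rise over baseline, which shrinks if the baseline is already being driven. Sound barely weakens an auditory synapse in some mice, probably because spontaneous firing has weakened it beforehand.

The equivalent here would be a medium that stimulates the cells. Proprietary serum-free formulas can do that to one immunization group alone, probably through a protein ingredient, so that its no-peptide counts resemble activation in vivo. Running the same cells in base RPMI can expose it.

But that requires something extra in the bottle, and ours has nothing extra. It already is supplemented base RPMI, which supports splenocyte recall for 24 hours. I'll run the full comparison in it and subtract each mouse's no-peptide count as usual.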